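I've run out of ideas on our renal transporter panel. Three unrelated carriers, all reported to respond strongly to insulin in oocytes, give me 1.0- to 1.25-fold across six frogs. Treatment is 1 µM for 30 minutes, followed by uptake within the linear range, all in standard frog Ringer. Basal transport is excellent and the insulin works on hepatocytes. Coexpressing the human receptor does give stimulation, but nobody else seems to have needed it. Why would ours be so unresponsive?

My best bet is the potassium in your Ringer. Even 2 mM can mask a severalfold response, probably by damping endogenous receptor signalling. Rescue by the human receptor shows that downstream signalling works, and six frogs suggests something systematic.

Unless your carriers need external K⁺, replace KCl with NaCl for both treatment and uptake. Run ordinary Ringer alongside, each with untreated and water-injected controls. Baselines can shift unequally, so report absolute increments alongside fold changes, and don't assume the rankings hold in vivo.

If that fails, proteases in crude collagenase may be damaging the receptors. Split one ovary between your usual digestion and manual defolliculation, then compare uptake and phospho-Akt after insulin or 100 nM IGF-1, the native receptor's preferred ligand. If manual preparation wins, shorten digestion or change collagenase lot, and allow 48 to 72 hours' recovery. If only IGF-1 works, use that.

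If neither preparation responds, try another supplier's oocytes. Ask the original authors about buffers, hormone priming and whether they left follicles on. Failing that, coexpress the receptor throughout, include receptor-only controls and report it.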